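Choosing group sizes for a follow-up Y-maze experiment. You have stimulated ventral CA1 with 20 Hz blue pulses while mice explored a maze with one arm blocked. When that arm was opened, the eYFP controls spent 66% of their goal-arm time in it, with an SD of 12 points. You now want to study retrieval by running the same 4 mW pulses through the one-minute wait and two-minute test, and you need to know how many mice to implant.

A control group's novelty preference depends on when the light is on. Opsin-free mice that perform well after sample-phase light can drop to chance, or 50%, when it runs through the delay and test. Reusing 66% could therefore give you an experiment with no preference left to impair.

The likely reason is that flashes compete with brief, unrewarded exploration, whereas sample-phase light ends before scoring. Power too low to cause appreciable heating is no guarantee against this. The evidence is limited, however. Distraction is unconfirmed, and the contributions of delay and test light have not been separated.

1. Assume controls will score 50–55% until you have data for the new schedule. This is a planning judgment.
2. Cover the connector and implant, and accustom mice to the flashes outside the maze. Neither is a proven cure.
3. Pilot tethered, opsin-free mice with no light, sample light, and delay-plus-test light, using separate groups or counterbalanced sessions weeks apart. Continue only if the last condition is clearly above chance.
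4. Take the mean and SD from that condition. Calculate D = f × (control mean − 50), where f is the fraction of preference you expect to remove. You need about 16 × SD²/D² mice per group for 80% power at a two-sided 5% level. With complete loss and an SD of 12, a baseline of 66% requires 9 mice, but 54% requires 144. At 50%, no number suffices.
5. If controls stay near chance, change the design. Sample-phase light addresses encoding. Novel-object recognition or rewarded T-maze alternation can address retrieval, although they measure somewhat different processes.
6. In the final data, test controls against 50% for each schedule before comparing groups. If every group is at chance, report a failed assay that leaves the retrieval question open.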